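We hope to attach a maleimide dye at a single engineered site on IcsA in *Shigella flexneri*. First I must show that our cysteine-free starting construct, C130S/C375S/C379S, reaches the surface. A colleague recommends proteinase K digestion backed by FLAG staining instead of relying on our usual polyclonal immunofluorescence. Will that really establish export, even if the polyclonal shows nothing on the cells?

Yes. A passenger that is digested on intact cells and stains through its tag without permeabilization is exported.

You have good reason to take this route. Replacing C375, C379 or both with serine abolishes fixed-cell staining by at least one polyclonal, although the passenger gets out and the same antibody detects it normally on Westerns. Anti-FLAG does stain those mutants. Your construct contains both changes, so serum alone could make you abandon a usable starting point.

1. Suspend intact mutant and wild-type cells at 10^9 cells/mL in PBS. Use the background you intend to label for both.
2. Incubate each at 37°C with and without 20 µg/mL proteinase K.
3. Add an equal volume of SDS sample buffer and heat at once to 100°C for 15 minutes.
4. Blot for IcsA and a protease-sensitive periplasmic protein. Tune the digestion until wild-type passenger is lost and the periplasmic protein remains in both strains. This is the crucial control, since leaky cells would let the enzyme reach unexported IcsA.
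5. Insert a triple FLAG tag after residue 737. Co-stain fixed, unpermeabilized cells with anti-FLAG and your serum, each at 1:100. To avoid cloning, you can instead filter and precipitate the supernatant and blot for cleaved passenger beside wild type.

Should the mutant resist digestion, conclude that export is defective only if permeabilization makes it digestible and neither tag staining nor shedding shows export.

These tests tell you where the protein is. They do not tell you whether its fold is native, and dye coupling will need its own test once you introduce the labelling site.

If the cysteine-free passenger is digested like wild type and either confirmation is positive, accept it as exported and move on to the single-cysteine constructs.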